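Dear Tomas,

Stool from people with short bowel syndrome can contain most of the genes for a bile acid conversion while holding almost none of its products. Bacteria without the pathway probably contribute similar genes, so a majority vote among those genes finds the capacity where it is missing.

Zebrafish offer another example. A fluorescent tag for pacemaker cells also marks the heart's outer layer, and in certain mutants those outer cells pile up and imitate pacemaker tissue that isn't there. In both cases an identifier meets a new setting, and bystanders answer to it. Bear that in mind for your project.

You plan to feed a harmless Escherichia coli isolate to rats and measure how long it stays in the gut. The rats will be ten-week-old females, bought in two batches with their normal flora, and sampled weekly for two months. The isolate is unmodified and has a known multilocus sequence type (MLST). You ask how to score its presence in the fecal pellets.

It would be easy to plate for E. coli and accept a matching sequence type. But seven conserved genes can agree among relatives, rather as the bile acid genes agree, and native E. coli could stand in for your isolate as the outer cells do for the pacemaker. You would then overestimate its stay.

I can't say that your rats have such a twin. Commercial mice, though, can carry Staphylococcus aureus of an inoculum's own MLST type, ST8 included, and yield only that resident, so that no colonization looks like full colonization. Culture both batches before feeding, freeze what grows, and keep sham-fed rats in separate cages. Compare the residents' genomes with your stock, then validate a PCR that detects only yours. Test fourteen colonies per sample, which catches a 20% minority about 95% of the time, and multiply the total count by the matching fraction.

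Yours ever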